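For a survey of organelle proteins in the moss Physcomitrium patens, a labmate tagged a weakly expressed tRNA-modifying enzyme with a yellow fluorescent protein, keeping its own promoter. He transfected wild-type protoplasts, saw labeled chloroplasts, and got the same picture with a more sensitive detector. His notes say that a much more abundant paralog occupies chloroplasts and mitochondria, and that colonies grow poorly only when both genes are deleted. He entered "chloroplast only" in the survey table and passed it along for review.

The telling detail is that the abundant paralog also occupies mitochondria, yet the moss tolerates its loss as long as the scarce enzyme remains. The scarce enzyme may work there too. Such a pool can escape detection while the paralog is present, so a better detector does not justify the word "only."

He should transfect his existing construct into a verified paralog knockout and wild type on the same day. That comparison matters most because it keeps the promoter constant. A strong-promoter fusion in wild type provides a second test. He should match imaging settings between genotypes, expose for stained mitochondria, and score single sections, using dye-only cells of each strain for thresholds and the tagged paralog as a positive control.

If both tests label mitochondria, he can add that location with its conditions, without implying how much is there in wild type. Labeling after overexpression alone could be mistargeting. Support for this approach is limited and comes from Arabidopsis, so he should check whether restoring the paralog reverses any change.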